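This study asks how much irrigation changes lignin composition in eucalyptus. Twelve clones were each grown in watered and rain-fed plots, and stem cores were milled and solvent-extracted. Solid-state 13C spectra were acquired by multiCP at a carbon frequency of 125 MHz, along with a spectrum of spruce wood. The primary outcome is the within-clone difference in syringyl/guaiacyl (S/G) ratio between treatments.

In hardwood spectra, two carbons from each S unit resonate near 153 ppm and overlap two from each G unit near 148.5 and 146.5 ppm. Their separated areas therefore give S/G = A(153) / [A(148.5) + A(146.5)] directly.

We will separate them by constrained fitting. Subtracting scaled spruce tends to halve ratios and narrow their range, which would understate any irrigation effect. The likely cause is a softwood shoulder at 153 ppm that takes true S intensity with it, and multiCP would not remove that mismatch.

One representative spectrum will be modeled with these three peaks and any overlapping neighbors, using pseudo-Voigt lines that start at 90% Gaussian. Positions may move about 0.1 ppm, and widths and shapes slightly. These parameters will then be frozen for both treatments, leaving only amplitudes adjustable. We will run the procedure seven times, with starting Gaussian fractions from 90% to 10%, and report each paired difference as a mean and standard deviation.

Because experience across laboratories is mixed, we will examine residuals at both extremes and measure several pairs by HSQC as a supporting check.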